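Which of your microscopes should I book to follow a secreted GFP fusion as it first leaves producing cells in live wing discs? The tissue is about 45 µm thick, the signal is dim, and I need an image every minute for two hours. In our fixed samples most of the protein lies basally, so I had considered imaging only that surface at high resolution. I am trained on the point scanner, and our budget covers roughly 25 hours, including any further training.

I would book a spinning disc confocal with a sensitive camera and image the full tissue depth. I can't see your facility's instrument list, so ask which has a back-illuminated sCMOS or EMCCD and a piezo stage. Fixed samples show where protein accumulates, and it could leave apically before collecting basally, so imaging only that surface could miss the first release.

1. Use a 40× or 60× silicone or water immersion objective, which holds signal at depth better than oil. Silicone won't evaporate over two hours.

2. Start with about 50 planes at 1 µm spacing, 100 to 200 ms exposures and low 488 nm power. Each stack takes roughly 5 to 10 seconds. Try 2 × 2 binning before raising the power.

3. Hold the disc gently in culture medium in a glass-bottomed dish, with focus stabilisation on. The far surface will be dimmer, so mount some discs each way up and record three or four per session.

4. If possible, induce expression or bleach the receiving region first, so new protein stands out. GFP takes tens of minutes to mature, so check the earliest location with extracellular anti-GFP staining in a fixed time course.

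5. Allow about three hours for training, four for a pilot and five sessions of three hours, leaving three spare. In the pilot, include a GFP-negative disc and run the full two hours to check bleaching and tissue health.

The point scanner is the better choice if there is no spinning disc or haze swamps the deeper planes. Use GaAsP or hybrid detectors, resonant scanning if available, a pinhole of 1.5 to 2 Airy units and a narrow strip across the source boundary. Light sheet is gentler, but learning the mounting could consume much of your budget.

If bleaching is limiting, try 1.5 to 2 µm steps before sacrificing depth. Save high-resolution basal imaging for once you know where the protein emerges.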